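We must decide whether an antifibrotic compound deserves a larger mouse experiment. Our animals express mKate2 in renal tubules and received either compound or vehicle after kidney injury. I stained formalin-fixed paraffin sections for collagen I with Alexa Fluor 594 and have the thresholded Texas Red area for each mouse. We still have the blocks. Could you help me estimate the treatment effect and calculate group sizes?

First establish that those areas represent collagen. mKate2 can remain fluorescent after paraffin processing and dewaxing, unaided by antibodies or retrieval, and it passes through Texas Red filters. Your values may therefore include tubules. A compound that preserves tubules could add red area while reducing collagen, concealing its own benefit.

1. Dewax spare sections from both groups and take them through your protocol with DAPI as the only stain. Compare them at fixed settings with reporter-negative kidneys matched for injury and treatment. Survival in kidney needs this direct check.
2. If the reporter tubules stand out, stain new sections using Alexa Fluor 647. Masking tubules in the old images could erase the collagen beside them.
3. Set the threshold from the controls, confirming that reporter-only sections contribute almost no area in the new channel. Verify staining specificity on reporter-negative kidney.
4. Recalculate one mean per mouse, then the group difference and pooled standard deviation, s.

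For 80% power at a two-sided 5% significance level, allow roughly 16s²/d² mice per group, where d is the smallest worthwhile difference.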